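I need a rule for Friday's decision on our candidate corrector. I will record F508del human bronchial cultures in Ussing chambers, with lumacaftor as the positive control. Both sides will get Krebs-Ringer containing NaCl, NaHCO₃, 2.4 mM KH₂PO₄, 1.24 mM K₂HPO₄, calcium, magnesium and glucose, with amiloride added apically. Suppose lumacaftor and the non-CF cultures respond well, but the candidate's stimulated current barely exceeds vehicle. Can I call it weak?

I would hesitate if the bath lacked phosphate, because corrected F508del-CFTR then gives less current while wild-type shows no detectable loss. But my two salts add up to about 3.6 mM phosphate, and there is sodium on the apical side. A small response can therefore be read in the ordinary way.

I will compare CFTRinh-172-sensitive currents across replicate inserts and give percent of wild-type for this buffer. If the controls work and the candidate stays near vehicle, I will call it weak at that dose and move it down our list.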